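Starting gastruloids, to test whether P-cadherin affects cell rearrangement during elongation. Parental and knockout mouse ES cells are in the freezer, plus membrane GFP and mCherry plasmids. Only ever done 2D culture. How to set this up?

Get unlabeled parental cells elongating reliably first, then add the knockout and labels.

- Grow cells on gelatin in serum/LIF for at least two passages after thawing, and check for mycoplasma.
- Dissociate, wash twice in PBS, and seed 300 cells in 40 microliters of N2B27 per well of an ultra-low-attachment, U-bottom 96-well plate. Fill the outer wells with PBS.
- At 48 hours, add 150 microliters of N2B27 containing 3 micromolar CHIR99021.
- At 72 and 96 hours, replace 150 microliters with plain N2B27, pipetting gently against the wall. Expect elongation between 96 and 120 hours.

If most stay round, titrate cell number (200 to 400) and CHIR (2 to 4 micromolar), then try another N2B27 batch. If starting cultures look differentiated, try 2i/LIF.

Meanwhile, make stable lines of each genotype in both colors, since transient expression dilutes out. Stain for P-cadherin at 72 to 120 hours to see where to look.

Compare aspect ratios in about 24 gastruloids per genotype across three runs, ideally with two knockout clones, and stain for Brachyury, since altered fate can mimic a movement defect.

For tracking, mix 5 to 10% labeled cells into unlabeled cells of the same genotype, and image gently every 5 to 10 minutes from 96 hours, using microwells to limit drift.

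Mix genotypes separately, one in each color, to test sorting and neighbor exchange. Do this even if pure knockouts look normal, since uniform loss may leave competing junctions balanced while a difference between neighbors upsets them. Score exchanges by whether knockout cells are losing contact, gaining contact or surrounding the group, against all-parental and all-knockout groups.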